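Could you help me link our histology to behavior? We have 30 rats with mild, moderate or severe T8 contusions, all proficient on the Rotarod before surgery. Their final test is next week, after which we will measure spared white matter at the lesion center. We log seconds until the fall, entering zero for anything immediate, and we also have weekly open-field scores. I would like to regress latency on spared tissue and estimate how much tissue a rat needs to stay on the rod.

Change the recording before that final session. Some injured rats simply do not try, however well they trained. A zero from one with plenty of spared tissue would distort your curve and could inflate the apparent tissue requirement.

Decide now that an attempt means a forepaw grasp plus effort to remain aboard, which even a paraplegic rat should manage. Film each placement, and have an operator unaware of injury severity mark attempt status before writing the time.

Give a rat that tries but collapses 0 s, because those animals anchor the low end of your curve. If it jumps, never grips or passively lets go, rest it, look for pain or illness, confirm that it grips a cage lid, and retry twice. If it still makes no attempt, enter refusal and no time.

Regress each rat's mean over attempted trials on spared tissue, treating rats without attempts as missing. Report refusals by severity. Then refit with refusals as zeros and show both tissue estimates, since unwillingness may track damage.

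This criterion is reasoned but not validated. Have a second blinded rater check the films, especially zeros from rats that take weight-supported steps in the open field.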